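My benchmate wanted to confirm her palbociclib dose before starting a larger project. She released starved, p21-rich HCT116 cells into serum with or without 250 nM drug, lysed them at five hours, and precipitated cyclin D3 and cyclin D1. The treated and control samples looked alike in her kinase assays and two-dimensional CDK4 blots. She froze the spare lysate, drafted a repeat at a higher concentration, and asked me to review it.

These signals are produced by complexes that have been selected by an antibody and washed, which should strip away a reversible inhibitor. They show what the recovered CDK4 can do without palbociclib.

Selection matters too. Before treatment, most cyclin D-CDK4 holds p21, and CDK4 helps activate those complexes by phosphorylating p21 at S130. One might therefore expect inhibition to reduce T172 phosphorylation in any precipitate. Yet the drug seems to leave phosphorylated, active CDK4 free of p21, where cyclin antibodies still retrieve it. Her unchanged samples are compatible with a fully effective dose, and she should postpone the increase.

First, she should blot the spare lysate for phospho-T826 and total pRb, and confirm by a DNA-labeling time course that the harvest falls in G1. Any dose adjustment should follow that pRb ratio.

Second, she should share each lysate among p21, cyclin D1 and cyclin D3 precipitations, measuring activity, CDK4, cyclin and p21 in all three. The missing p21 sample is where phosphorylation and activity should decline. It cannot replace the cyclin samples, because it misses the p21-free enzyme.

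Third, she should divide the most acidic CDK4 spot by total CDK4, and kinase signal by recovered CDK4. Recovery needs its own column, since these ratios obscure shifts between complexes.

Fourth, she should add a culture kept in roscovitine throughout stimulation. Lower cyclin-bound T172 phosphorylation there would show that her assay can register a loss.

If cellular phospho-pRb is down while cyclin-associated activity persists, she can keep her dose. A decline in the p21 sample adds support, although CDK2 or CDK7 inhibition would cause one too.

Finally, the redistribution is an inference from qualitative blots in one cell line. She can test it by clearing p21 from treated lysate and precipitating cyclin D1 from what remains, which should still yield active kinase.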